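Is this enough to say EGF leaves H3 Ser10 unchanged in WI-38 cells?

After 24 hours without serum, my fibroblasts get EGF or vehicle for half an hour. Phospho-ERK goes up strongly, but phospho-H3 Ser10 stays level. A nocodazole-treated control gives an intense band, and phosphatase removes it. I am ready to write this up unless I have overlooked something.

Not yet. Your controls show that the antibody needs phosphate, but they do not show that it sees every phosphorylated tail. Many S10ph antibodies fail when lysine 9 is dimethylated, and those are the tails on which starved fibroblasts show their detectable EGF response.

Rerun the samples with an antibody to the combined H3K9me2S10ph epitope, keeping conventional S10ph and total H3 on parallel membranes. Beforehand, dot 0.5 and 1 µg of unmodified, K9me2, S10ph and doubly modified peptides onto nitrocellulose. The new reagent should detect only the doubly modified spots. Try your current antibody on a duplicate strip to see whether it misses them.

Block in BSA, stay within each probe's linear range, and express loading-corrected signals relative to the vehicle mean, one mark at a time. Verify that cell cycle profiles match, since mitosis also raises the dual mark.

Reports from different groups are mixed, so test this explanation in your WI-38 cultures. It predicts a dual-mark increase that two hours of pretreatment with 5 µM SB747651A, an MSK inhibitor, prevents.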